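An empty gel lane from the yeast Pichia, grown in diluted salts, invites the verdict that it never made its protein. Yet the product may have been secreted and then destroyed. Dilution cuts the ammonium reserve, possibly starving cells into releasing proteases, and ammonium chloride can prevent the loss. More generally, a lean medium can make a working system look incapable through a shortage that nobody intended.

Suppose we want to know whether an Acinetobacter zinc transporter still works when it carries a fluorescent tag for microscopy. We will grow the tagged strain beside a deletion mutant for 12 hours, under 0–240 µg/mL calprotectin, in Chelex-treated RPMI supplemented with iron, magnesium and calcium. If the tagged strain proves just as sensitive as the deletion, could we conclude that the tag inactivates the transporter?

Once again, failure in a depleted medium is being read as inability. Poor growth corresponds to the empty lane, and manganese to the ammonium. Chelex removes manganese, the recipe does not replace it, and calprotectin sequesters the remnant. Even a flawless zinc transporter cannot keep a manganese-starved cell growing, so we might abandon a perfectly good construct. The result would be inconclusive.

The repair must be more selective than simply feeding the culture well, because ample zinc would also make the strains alike. Run the dose series with 25 µM manganese and no added zinc, comfortably above the 10 µM manganese that the top dose captures. Include untagged wildtype, and normalize each strain to its own calprotectin-free growth. Because the benefit is not seen consistently across laboratories, check wildtype and deletion with and without manganese. Judge the tag only under conditions that clearly separate those two controls.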